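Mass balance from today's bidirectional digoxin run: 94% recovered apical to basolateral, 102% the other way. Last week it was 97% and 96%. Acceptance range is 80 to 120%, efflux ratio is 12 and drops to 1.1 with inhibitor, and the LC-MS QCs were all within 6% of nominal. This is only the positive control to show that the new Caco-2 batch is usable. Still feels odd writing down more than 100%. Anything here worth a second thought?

No, this is a clean positive control, and you can write down 102% as measured.

- Recovery is calculated from several measured concentrations and volumes, each with a little error, so a true value near 100% will sometimes come out above it. A 2% excess is well within what you'd expect with QCs within 6% of nominal.
- All four recoveries sit comfortably inside 80 to 120%. The shift from 97% and 96% to 94% and 102% is ordinary variation between runs.
- An efflux ratio of 12 that falls to 1.1 with inhibitor shows strong P-glycoprotein activity and essentially complete inhibition, which is what this control is there to demonstrate.

There's no need to repeat the run or cap the value at 100%, which would only bias your records downward. For the notebook, you could write: "Digoxin recovery was 94% apical to basolateral and 102% basolateral to apical (acceptance 80 to 120%). The efflux ratio was 12, falling to 1.1 with inhibitor. The positive control passed."

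File that with the passage number and your usual monolayer integrity result, and go ahead with the new batch.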